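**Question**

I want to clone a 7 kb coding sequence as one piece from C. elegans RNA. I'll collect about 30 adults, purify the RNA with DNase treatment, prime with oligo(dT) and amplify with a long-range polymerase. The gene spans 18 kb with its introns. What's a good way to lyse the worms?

**Best answer**

Genomic contamination is the usual concern, but you have DNase, and an 18 kb product couldn't pass for yours anyway. Think instead about how long your lysate sits unstabilised. Mixtures go on reacting or rearranging, leaving less of what you began with. Even refrigerated peptide particles used for RNA delivery can grow less toxic with age, probably as free peptide disappears, though that is different chemistry.

Your waiting period would be the popular warm soak in detergent and proteinase K, where nucleases probably get to work. One cut within your coding sequence ruins that template, so you could get no band and blame the primers.

That soak substantially degrades worm RNA while the yield looks fine, even if you then shear it and use a column. Bead milling undigested worms gets you about as much, essentially intact. Drop them into 350 µL of guanidine-based RLT with 1% beta-mercaptoethanol and a 5 mm steel bead. Mill right away, trying 2 minutes twice at 20–30 Hz, then spin and purify. Confirm sharp ribosomal peaks before reverse transcription.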